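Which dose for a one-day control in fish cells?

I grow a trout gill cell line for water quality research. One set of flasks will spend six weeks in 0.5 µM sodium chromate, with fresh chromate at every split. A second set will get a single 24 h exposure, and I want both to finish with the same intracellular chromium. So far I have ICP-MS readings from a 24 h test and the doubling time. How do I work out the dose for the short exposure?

Best answer: You need one more measurement, from the long exposure itself. Uptake and doubling time alone predict a climb to a plateau, yet passaged cells can end up below their first-day level. Human A549 cells can settle at about a third of it, despite redosing and slower growth. The evidence is narrow and the cause unknown, so find your own ratio for trout cells.

Run a two-week pilot, measuring weekly, and extend it if the level is still moving. Keep harvest density, medium volume and time since dosing fixed. Divide the chromium amount by cell number times mean cell volume, and subtract untreated background. Then calculate:

Matching dose = 24 h test dose × chronic burden / 24 h test burden.

The answer may well be below 0.5 µM. Test about five doses around it, at the chronic flasks' harvest density, and interpolate. Confirm the match in sister flasks at week six. Also sample a day after feeding and just before the next feed to catch swings, and assay spent medium for depletion.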